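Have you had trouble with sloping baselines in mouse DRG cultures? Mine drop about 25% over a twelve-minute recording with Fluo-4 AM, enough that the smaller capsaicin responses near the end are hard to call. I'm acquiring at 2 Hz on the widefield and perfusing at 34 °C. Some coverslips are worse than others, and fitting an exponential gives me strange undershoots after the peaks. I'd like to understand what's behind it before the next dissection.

My best bet is dye extrusion, which is common with Fluo-4 at 34 °C, though bleaching could contribute. To separate them, perfuse a coverslip for twelve minutes, taking only a first and last image, and compare it with a normal run.

1. If it fades just as much in darkness, suspect extrusion. Try Cal-520 AM for better retention, or record at room temperature if the experiment allows. Probenecid at 1 mM can help, but it activates TRPV2 and TRPA1, so it needs its own control in DRG.
2. If darkness prevents the drop, it's bleaching. Halve the light, bin 2 × 2 and acquire at 0.5 to 1 Hz, shuttering between frames.
3. If cell-free areas fade too, residual dye may be washing off. Allow 20 to 30 minutes after loading, then perfuse for five minutes before recording.
4. If refocusing restores brightness, let the warmed chamber settle longer.

The undershoots probably arise because slow capsaicin tails pull your fit upwards. Subtract background frame by frame, then fit only prestimulus and fully recovered stretches, or measure each response against its preceding 20 to 30 seconds. That may rescue your existing recordings.

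Should the slope persist, Fura-2 ratios cancel much of it, provided you have 340/380 nm excitation.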